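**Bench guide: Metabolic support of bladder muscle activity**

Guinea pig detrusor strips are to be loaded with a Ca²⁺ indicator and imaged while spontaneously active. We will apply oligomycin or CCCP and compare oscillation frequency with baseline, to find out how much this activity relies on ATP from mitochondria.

1. Run vehicle and each drug (1 µM) with and without the antioxidant MitoTEMPO (10 µM). In K⁺-stimulated rat mesenteric arteries, oligomycin mimics CCCP at least partly by raising reactive oxygen species (ROS). Laboratories disagree, and bladder may differ, so check these strips.
2. Record total ROS, because superoxide measurements can miss an increase.
3. Compare any rescue with MitoTEMPO's effect alone. Inhibition relieved beyond that should not count as ATP dependence.
4. Measure ATP wherever inhibition persists, since persistence alone cannot identify the cause.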